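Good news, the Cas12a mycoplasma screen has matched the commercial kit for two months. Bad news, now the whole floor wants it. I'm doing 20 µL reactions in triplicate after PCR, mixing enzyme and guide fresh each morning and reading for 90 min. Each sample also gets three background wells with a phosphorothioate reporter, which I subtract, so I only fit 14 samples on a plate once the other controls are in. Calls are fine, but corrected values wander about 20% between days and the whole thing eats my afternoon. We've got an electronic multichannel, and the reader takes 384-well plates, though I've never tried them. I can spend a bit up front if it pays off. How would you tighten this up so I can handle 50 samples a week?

Drop the phosphorothioate wells. LbCas12a can cut that reporter even when it's fully modified, so you may be subtracting real signal and adding noise. This varies between enzymes and setups, so check whether those wells climb in your positives. Reanalyse your existing runs without subtraction to confirm the calls hold before switching. You'll then fit 28 samples per plate, so two weekly plates cover it.

Keep no-template PCR, negative and positive controls on each plate, and scale early slopes to the positive. Check whether your old curves give the same calls at 30 minutes, especially weak positives, and shorten the read if so.

Daily mixing probably adds drift too, so freeze single-use enzyme and guide mix at −80 °C, checking a thawed aliquot against fresh. Start reactions with the multichannel.

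If you'd prefer one weekly run, use sealed black 384-well plates at 20 µL. Spin them, reset the gain and read height, and validate with known samples.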